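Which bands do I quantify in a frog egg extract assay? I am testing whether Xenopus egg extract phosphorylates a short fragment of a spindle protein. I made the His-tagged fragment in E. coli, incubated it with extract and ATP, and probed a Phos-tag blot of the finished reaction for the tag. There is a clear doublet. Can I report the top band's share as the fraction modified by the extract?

Best answer: You first need to know the top band's share when the reaction began. Bacteria can deliver your fragment already phosphorylated, although it is no kinase itself, and that material shifts too. Your doublet could therefore appear even if the extract did nothing. The evidence for this is narrow, so let your own preparation settle it.

Compare untreated and phosphatase-treated fragment on both Phos-tag and regular gels. Look for a retarded band that needs Phos-tag to resolve and diminishes after treatment.

If you find one, digest the preparation with untagged alkaline phosphatase, unless your kinase depends on a priming phosphate. Recapture the fragment on nickel resin so the phosphatase cannot work against your extract, and dialyze into reaction buffer containing neither phosphate nor EDTA. Look at it again, as removal may be partial.

Now rerun the experiment alongside a tube without extract and a full mixture quenched at the outset. Work out top/(top + bottom), and report the final fraction minus the starting fraction. That gain reflects the balance of the extract's kinases and phosphatases.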